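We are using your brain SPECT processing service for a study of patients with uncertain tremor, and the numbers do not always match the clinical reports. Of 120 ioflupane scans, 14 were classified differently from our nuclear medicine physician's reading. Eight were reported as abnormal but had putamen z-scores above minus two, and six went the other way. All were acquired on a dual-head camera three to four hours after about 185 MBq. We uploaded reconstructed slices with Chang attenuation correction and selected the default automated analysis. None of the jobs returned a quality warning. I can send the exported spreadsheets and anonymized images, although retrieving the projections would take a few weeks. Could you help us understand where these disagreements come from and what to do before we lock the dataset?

The likeliest explanation is borderline cases, and 88% agreement is not unusual. Readers weigh shape and asymmetry, so your eight may have unilateral or posterior loss diluted by averaging. The other six may have mild symmetric reduction, or low z-scores because your reconstruction differs from the reference database's.

Please send the spreadsheets, reconstruction settings and anonymized images for all 14, plus a few concordant cases. Projections can wait unless motion or reconstruction looks suspect.

First check how close each lies to minus two, using the worse putamen, then inspect asymmetry, putamen-to-caudate ratios and region overlays, since misplacement may not trigger warnings. A shift among visually normal scans would suggest database mismatch. If the analysis averaged a fixed number of hottest voxels after affine registration, also check whether the eight have small heads and the six large ones, since that method overestimates and underestimates their binding, respectively.

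Before locking, arrange a blinded second read, correct only demonstrable errors, and retain both classifications without tuning the threshold.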